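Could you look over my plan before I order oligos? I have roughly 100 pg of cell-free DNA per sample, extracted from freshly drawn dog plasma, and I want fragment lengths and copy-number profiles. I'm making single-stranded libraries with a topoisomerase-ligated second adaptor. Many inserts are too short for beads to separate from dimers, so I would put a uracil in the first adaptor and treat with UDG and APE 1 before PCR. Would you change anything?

Keep the uracil adaptor and digest as planned. This treatment causes trouble when the inserts themselves contain uracil that you need to read, as in ancient DNA, where it can erase the 3′ C-to-T signal. DNA from fresh plasma has negligible uracil, and at very low input digestion removes dimers better than a dSpacer adaptor does.

Add 1 µL each of UDG and APE 1 to the 50 µL PCR mix and incubate for 15 minutes at 37°C. Fill in at 72°C for five minutes, then denature and amplify.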